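You would think that a bacterium which makes no O-antigen, a surface sugar chain, would be a clean host for attaching foreign chains to proteins. But E. coli K-12 still has most of the genes, and they can leave most of your protein unmodified, possibly by competing for precursors. A stock known for lacking something may have lost only part of it.

Now take a breeding problem.

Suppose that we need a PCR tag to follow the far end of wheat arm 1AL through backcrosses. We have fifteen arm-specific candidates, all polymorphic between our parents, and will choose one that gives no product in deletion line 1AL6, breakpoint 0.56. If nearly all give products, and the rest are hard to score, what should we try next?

Notice that we are again relying on one stock's advertised loss. Whatever remains in it can act, and we will blame the things we are testing. In the bacterium, the leftovers suppress a product. Here they would create one, so that useful distal tags look proximal.

And 1AL6 does retain some distal markers, perhaps on another chromosome. We have no defined remnant to delete, so keep your candidates and change the stock. Run them on 1AL3, at 0.61, and 1AL1, at 0.17. Check with several known distal markers that the losses nest, and choose a tag missing from both.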